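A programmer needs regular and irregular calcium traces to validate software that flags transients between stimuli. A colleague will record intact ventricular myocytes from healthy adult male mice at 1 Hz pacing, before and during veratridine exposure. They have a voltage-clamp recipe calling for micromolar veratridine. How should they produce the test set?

**1. Which dose should they start with?**

They should use 20 nmol/L, which gives these cells unpaced transients within minutes.

**2. How could the recipe spoil the validation?**

Higher doses appear to cause irreversible calcium overload, so they risk collecting traces of dying cells with few distinct peaks to detect.

**3. How should they check it?**

They should expose a few separate cells from the same isolations to vehicle, 20 nmol/L or the recipe dose throughout a full-length recording, counting unpaced peaks and hypercontracted cells. They should build the set at the dose sustaining events above vehicle in surviving cells.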